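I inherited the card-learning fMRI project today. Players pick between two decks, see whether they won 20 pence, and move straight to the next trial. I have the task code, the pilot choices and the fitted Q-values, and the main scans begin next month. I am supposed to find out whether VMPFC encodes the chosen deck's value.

Nothing between pick and payout asks how sure the player is. Confidence grows with deck value and also correlates with VMPFC activity, so I could mistake one for the other. I will insert a 50–100% confidence rating there on every trial. After z-scoring both variables within player and run, I will let them compete as unorthogonalised cue modulators in one GLM, then test and compare their coefficients in an independent VMPFC mask. Unless value survives, I cannot claim it adds anything beyond confidence, though it might still be represented.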